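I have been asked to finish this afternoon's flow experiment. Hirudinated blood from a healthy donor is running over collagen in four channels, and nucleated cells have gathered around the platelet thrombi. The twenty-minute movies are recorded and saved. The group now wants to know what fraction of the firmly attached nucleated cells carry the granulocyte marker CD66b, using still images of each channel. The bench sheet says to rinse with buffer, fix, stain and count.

Does the rinse cost me anything I need? It would if I still had crawling to record. Healthy neutrophils move upstream around thrombi while whole blood keeps flowing, and replacing the blood with buffer slows them and removes that preference, probably because the thrombi stop growing and their attractant signal fades. For speed or direction, I would have to film during blood perfusion at about 100 s⁻¹.

But the movies are already saved. My measurement is a marker on fixed cells, and a cell does not have to be moving to stain for CD66b. Washing is appropriate here, and it clears red cells and unattached leukocytes that would confuse the count.

I will follow the bench sheet. I will rinse all four channels gently for the same time with buffer containing calcium and magnesium, keeping air out of the lines. Then I will fix, block and stain, reserving one channel for an isotype control. In fields chosen by position, I will divide the number of CD66b-positive nucleated cells by the total number of nucleated cells.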